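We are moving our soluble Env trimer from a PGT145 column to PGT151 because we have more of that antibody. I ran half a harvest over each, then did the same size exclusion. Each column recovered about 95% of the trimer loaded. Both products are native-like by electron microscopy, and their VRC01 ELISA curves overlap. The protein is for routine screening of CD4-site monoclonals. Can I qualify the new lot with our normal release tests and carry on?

Normal release testing checks purity, folding and a few antibodies, and its weakness is that it can miss changes at untested epitopes. Those arise when a column retains only certain glycoforms, giving a population that binds differently even far from the column antibody's site. That requires leaving a meaningful share of the trimer behind. Both of your columns recover about 95%, so they deliver essentially the same population, and any shift should be small. Your normal tests are appropriate.

1. Confirm purity on a gel and a single trimer peak by size exclusion.
2. Measure concentration by the same method as before.
3. File the micrographs and VRC01 curves, checking that the plateau and midpoint meet your existing limits.
4. Record the column and recovery, then aliquot and release the lot.
5. Include your customary positive and negative controls on the first screening plates.

There is no need for a third column or glycan mapping. Keep logging recovery, and reconsider only if it drops substantially or you change the construct or cell line.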